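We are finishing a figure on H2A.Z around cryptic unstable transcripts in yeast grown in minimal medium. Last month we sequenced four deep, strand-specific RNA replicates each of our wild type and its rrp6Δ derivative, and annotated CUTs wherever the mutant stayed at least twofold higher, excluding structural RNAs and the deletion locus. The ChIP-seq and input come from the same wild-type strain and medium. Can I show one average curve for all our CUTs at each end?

Yes, average the whole set. Align the transcripts at their starts and, separately, at their ends, flipping those on the minus strand. Plot mean input-normalised H2A.Z signal across unscaled 500 bp windows, and add protein-coding genes and stable noncoding transcripts as references.

A pooled curve becomes risky when the coordinates are borrowed from an older assay or a different growth condition. Some entries may then show little response to Rrp6 loss, and their chromatin can put a peak or trough into the mean that real CUTs do not have. In that case you would retest each entry and draw the responders apart from the rest.

Your annotation, however, was built from that response, with deep replicated sequencing in the strain and medium used for the ChIP. Every entry has already passed the test, so there is no unconfirmed group to separate.

State the calling threshold and the number of CUTs in the legend. As usual, interpret the 3′ panel with some restraint, since CUT ends are less sharply defined than their starts and narrow features may be smoothed out.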